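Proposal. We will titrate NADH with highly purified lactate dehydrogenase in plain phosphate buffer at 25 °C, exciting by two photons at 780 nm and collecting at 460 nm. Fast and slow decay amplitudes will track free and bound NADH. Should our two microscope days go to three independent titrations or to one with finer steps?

Review. Either schedule relies on the slow decay belonging to NADH. A second emitter in the channel would produce an error that repeats faithfully in every replicate, much as a fluorescent drug reproducibly makes negative cells look reporter-positive in a cytometer. In keratinocytes at 780 nm, keratin's 1.5 ns glow is counted as bound NADH for this reason.

That requires another emitter to be present, however. Your solutions contain no keratin, the buffer is not fluorescent, and the enzyme's own emission lies mainly in the ultraviolet, although proteins can also glow weakly in your channel. Run the three independent titrations, each from fresh stocks, since these will reveal preparation error. Keep 780 nm and assign the amplitudes as proposed, provided that the enzyme alone gives negligible signal at its highest concentration.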